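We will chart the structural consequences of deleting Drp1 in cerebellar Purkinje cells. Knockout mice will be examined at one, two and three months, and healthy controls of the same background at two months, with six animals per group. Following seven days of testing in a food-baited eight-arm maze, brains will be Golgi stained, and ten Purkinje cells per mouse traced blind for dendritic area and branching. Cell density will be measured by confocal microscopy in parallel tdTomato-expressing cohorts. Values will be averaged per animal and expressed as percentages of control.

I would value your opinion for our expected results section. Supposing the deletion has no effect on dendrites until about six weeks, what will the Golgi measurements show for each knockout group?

Golgi staining was established on normal nervous tissue, including cerebellum, and suits Purkinje cells well when their flat arbors are sectioned sagittally. Quantitative use assumes that the few impregnated cells fill completely and represent the population. That should hold in controls and young knockouts, but less well once degeneration begins, because dead cells are absent and fragmented ones may be rejected for tracing. To erase the effect, however, the remaining cells would have to be nearly normal. Degeneration after Drp1 loss unfolds over weeks to months, so many affected cells should remain traceable. Selection is likelier to soften the decline than hide it, and the tdTomato counts will show the extent of cell loss.

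The single control age could also confuse maturation with genotype. Mouse Purkinje arbors, however, complete most of their growth by about four weeks, and change little between two and three months. Residual growth might leave one-month values slightly low, by roughly a tenth or less, which is too little to mimic substantial atrophy. A small shortfall at that age should simply not be attributed to the deletion.

The expected result is that one-month knockouts will have dendritic area and branching close to control, roughly 90 to 100 percent. Two-month knockouts, about two weeks past onset and compared with controls of the same age, should show a modest reduction. Three-month knockouts should have the smallest, least branched arbors, with those values describing surviving cells and reported alongside cell density.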